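Ten donor bacteria per recipient can deliver a gene-editing plasmid less productively than a smaller number. Standard vectors lack the gene that blocks repeat mating, so recipients are engaged again and again, and some die. More generally, whatever drives a process may, in excess, diminish its yield.

**Worked case**

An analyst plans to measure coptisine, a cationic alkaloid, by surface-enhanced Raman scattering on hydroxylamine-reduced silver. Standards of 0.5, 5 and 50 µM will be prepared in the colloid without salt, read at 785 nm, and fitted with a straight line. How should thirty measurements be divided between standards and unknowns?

The allocation presumes that more input always yields more output. Here coptisine stands where the donors did, and silver aggregates are the yield. If excess gives poorer aggregates, concentrated unknowns will read as dilute, however often they are replicated. No equivalent of the protective gene is known, so dose is what must be controlled.

Coptisine needs checking because its relative berberine, on this colloid, peaks sharply near 1 µM, weakens severalfold at 10–100 µM, and disappears at 0.1 µM. Spend twelve measurements on triplicates at 0.1, 1, 10 and 100 µM. Seek the strongest aggregate extinction, around 700 nm for berberine, as neither calculated coverage nor aggregation alone finds the peak. Use the rest to refine the curve and read each unknown at two dilutions.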